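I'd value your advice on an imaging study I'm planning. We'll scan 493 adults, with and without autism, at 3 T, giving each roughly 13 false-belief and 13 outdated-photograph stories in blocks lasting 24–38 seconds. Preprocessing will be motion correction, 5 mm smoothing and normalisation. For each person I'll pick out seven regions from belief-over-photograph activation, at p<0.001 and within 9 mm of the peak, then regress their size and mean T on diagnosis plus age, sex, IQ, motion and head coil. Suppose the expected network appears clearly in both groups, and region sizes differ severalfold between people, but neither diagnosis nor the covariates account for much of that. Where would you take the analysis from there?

Before interpreting that spread, I'd ask how much would recur if you measured the same person again. Your participant lies in a noisy scanner, reading some stories attentively and drifting through others. T depends on residual noise as well as response, and counting voxels above a threshold can turn modest signal differences into severalfold size differences. If the spread were all noise, no predictor could explain it. However, 13 long blocks per condition give several minutes of data for a strong contrast, enough that I'd expect a real reproducible component alongside the noise.

A subtler possibility is that the reproducible part reflects alertness, vascular response or signal quality throughout that visit. These probably contribute, and they limit calling it a lasting difference in belief reasoning, but they don't invalidate the group comparison.

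I'd next split each person's data into odd and even runs, or balanced sets of blocks, and correlate size and mean T across halves. Also define regions in one half and extract percent signal change from the other, which avoids selection bias. Keep undetected regions in the analysis as a separate outcome. I'd expect clearly positive, though imperfect, agreement.

Then report the adjusted diagnosis effects with confidence intervals and equivalence tests, remembering that the smaller group governs precision. The likeliest reading is that people differ reproducibly within a session, while autism shifts these measures little on this task. Relating the remaining variation to behaviour is a reasonable exploratory step, and a second session in a subset would establish whether it lasts.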